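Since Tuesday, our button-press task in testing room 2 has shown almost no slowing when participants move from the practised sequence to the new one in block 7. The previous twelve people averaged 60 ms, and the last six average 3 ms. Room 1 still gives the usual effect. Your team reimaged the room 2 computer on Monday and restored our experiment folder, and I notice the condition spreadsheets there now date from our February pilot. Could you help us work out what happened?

Most likely the restore brought back your February pilot spreadsheets, and those don't switch sequence in block 7. People would simply carry on with the practised sequence, which fits a drop to 3 ms in that room alone. The files should confirm it in a few minutes.

Please pause testing in room 2 and copy its whole experiment folder somewhere safe before anyone changes it. Then open the data from one of the last six participants and compare the target positions actually shown in blocks 6 and 7, ignoring the condition labels. Do the same for someone tested before Monday. If the order changes for the earlier person but not the recent one, you have the cause. Check the training blocks too, since a pilot with random or shorter training could also remove the effect.

The fix is to copy the complete current folder from room 1, because the script may have been rolled back as well. Keep room 2's data separate, check any room-specific settings and counterbalancing, then do a dummy run and confirm from its output that block 7 switches. If room 1's version differs from what room 2 should run, we'd need a backup from just before the reimage.

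If the logged sequences turn out to be right, compare software versions, the interval between trials and keyboard settings across the rooms, and look for implausible reaction times. A constant display or keyboard delay wouldn't explain this, as it cancels out when you subtract one block from another.

If the six never received the switch, exclude them from that analysis as a documented technical fault and recruit replacements, since they have now practised the task. Check today that the earlier twelve people's raw files survived the restore, and whether any other experiments on that computer were rolled back. A read-only master copy, with a version number written into every data file, would make a repeat much easier to catch.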